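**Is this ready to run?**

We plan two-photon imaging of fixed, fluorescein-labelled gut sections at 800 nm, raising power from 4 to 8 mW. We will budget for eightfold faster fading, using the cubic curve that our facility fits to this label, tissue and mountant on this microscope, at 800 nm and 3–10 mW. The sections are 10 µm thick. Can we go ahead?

**Best answer.** Yes. Predicting a rate from a standard rule can go wrong when the rule describes a different class of subject. Experience from other organisms, for example, underestimates how often a malaria parasite is successfully edited far from a DNA cut.

The microscopy version is applying cubic bleaching to fixed, mounted DAPI near 590 nm. Limited evidence puts its exponent above 1 but no higher than 2, so doubling power gives at most fourfold faster fading.

That mistake requires a gap between what was calibrated and what is imaged. Your curve comes from the same preparation, instrument and wavelength, and both powers lie within its range. Multiply the 4 mW fading rate by eight, set your frame limit accordingly, and run it.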